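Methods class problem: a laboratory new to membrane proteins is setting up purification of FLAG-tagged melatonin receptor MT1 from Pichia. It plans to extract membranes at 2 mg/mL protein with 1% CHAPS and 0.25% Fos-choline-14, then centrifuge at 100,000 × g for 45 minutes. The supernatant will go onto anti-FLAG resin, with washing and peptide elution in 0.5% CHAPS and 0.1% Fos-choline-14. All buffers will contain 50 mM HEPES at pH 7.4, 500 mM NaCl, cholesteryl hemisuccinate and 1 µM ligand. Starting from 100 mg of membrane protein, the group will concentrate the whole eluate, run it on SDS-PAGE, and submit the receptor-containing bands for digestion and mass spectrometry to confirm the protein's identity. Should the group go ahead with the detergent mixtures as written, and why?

My first worry is that Fos-choline-14 is harsh and could unfold MT1 despite the cholesteryl hemisuccinate and ligand. That would matter for binding assays or structural work. Here, though, the protein is going into SDS and then being digested, and neither the linear FLAG epitope nor peptide identification requires a native fold. A milder detergent could simply extract less receptor.

Could there be too little detergent? The mixture supplies 10 + 2.5 = 12.5 mg/mL against 2 mg/mL protein, and 12.5/2 is about 6:1 by mass, which is reasonable for extraction. In the washes, CHAPS is near its critical micelle concentration, so I might fear precipitation. But 0.1% Fos-choline-14 is well above its own, roughly 0.005%, so mixed micelles should persist.

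Could the same strength that improves extraction spoil capture? The antibody does need to stay folded, and partial loss of binding is a risk I cannot exclude. However, both detergents are zwitterionic, CHAPS should temper the Fos-choline in mixed micelles, and the buffer has neutral pH and no listed reductant. Even modest recovery should suffice, because identification needs only nanograms and the whole eluate from 100 mg of membrane protein is being used.

Finally, concentrating the eluate may also concentrate micelles and distort the lane. That should cost sharpness more than identification, and electrophoresis and gel washing will remove most detergent, salt and FLAG peptide before mass spectrometry. Hydrophobic helices will give poor coverage, but a few unique peptides from the loops and termini are enough.

I would go ahead with the mixtures as written. Assuming reasonable expression, I am fairly confident they will identify MT1, although that will not show that it is functional. My one precaution is to warm the gel sample gently instead of boiling it, since boiled receptors often aggregate.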